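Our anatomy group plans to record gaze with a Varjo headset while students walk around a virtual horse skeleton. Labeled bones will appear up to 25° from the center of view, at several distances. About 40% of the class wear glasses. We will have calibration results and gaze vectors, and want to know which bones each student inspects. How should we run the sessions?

A headset tracker needs to light and see the eye, and a clear picture for the wearer does not show that it can. On the Vive Pro Eye, informal experience is that glasses tend to fold rubber flaps over the illuminators, and that calibration generally succeeds with the flaps down and the headset warmed against fog. Glasses wearers also track less accurately and less precisely there after calibrating. That applies to seated adults looking within ±15°. Your headset, walking and wider angles are open questions, so check them as follows instead of letting calibration alone decide who takes part.

1. Examine your headset with a volunteer in glasses. See whether it has flaps or similar soft parts that the frames push over the lenses or illuminators.
2. Let it warm until both glasses and headset lenses stay clear when worn. No set time is known.
3. Keep any flaps off the lenses during fitting, and calibrate with glasses on.
4. If calibration fails, look for obstruction and fog whatever the student says about the image. Refit and retry before blaming the prescription.
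5. Validate every session with head-fixed targets reaching 25° and covering your bone distances. Check during walking too, since that is how you will record.
6. For each target, discard 0.5 s and analyze the next 1 s. Compute each sample's angle between gaze and the direction from eye to target. The mean is accuracy and the standard deviation is precision.
7. Include glasses wearers when piloting the size of each bone's gaze region, and don't assume careful fitting makes their data equal to everyone else's.

When errors are too large, inspect, refit and measure again. If that fails, the student's own contacts are worth trying, as are larger, more separated targets for those who can calibrate. Record everyone whose errors let you distinguish neighboring bones, and exclude others only after those attempts.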